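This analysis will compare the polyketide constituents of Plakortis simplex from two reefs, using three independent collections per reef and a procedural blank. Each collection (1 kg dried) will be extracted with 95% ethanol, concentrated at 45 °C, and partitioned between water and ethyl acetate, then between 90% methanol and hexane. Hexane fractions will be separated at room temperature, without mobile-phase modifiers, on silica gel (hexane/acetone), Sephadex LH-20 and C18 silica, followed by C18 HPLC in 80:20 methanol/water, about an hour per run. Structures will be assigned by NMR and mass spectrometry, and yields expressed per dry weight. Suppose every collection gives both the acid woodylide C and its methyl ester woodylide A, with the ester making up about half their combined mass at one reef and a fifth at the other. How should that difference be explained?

Ethanol extracts both acids and esters from the sponge, and the partitions and columns then sort them by polarity and size. Turning a carboxylic acid into its methyl ester takes methanol and, for any useful rate, an acid catalyst, an activating reagent or prolonged heat. Since woodylide C meets methanol during purification, it is reasonable to ask whether woodylide A could be made there.

These conditions give that reaction very little opportunity. The bare silica, which is only weakly acidic, is eluted with hexane and acetone. Methanol contact comes in the partition and the later columns, at room temperature without added acid, and LH-20 and C18 are poor catalysts. An hour in 80:20 methanol/water should give traces at most, far short of a fifth or a half of the material. The warm concentration of the crude extract takes place in ethanol, which would give an ethyl ester. All six collections also pass through the same procedure, so any slight conversion would be shared and would not explain a split that follows the reef.

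The result will therefore be read as a real difference in the composition of the sponges, with woodylide A treated as a natural constituent. The ester-to-acid ratio is about 1:1 at one reef and 1:4 at the other, a roughly fourfold difference. Each collection's ester fraction will be reported with the reef mean and range, and the difference accepted provided it clearly exceeds the spread among the three collections. Yields per dry weight will show whether the total is similar and merely divided differently, or whether one reef has more ester in addition.

The likely explanation is a difference in methylation or ester hydrolysis by the sponge or its microbial symbionts. Host genotype, symbiont community and local conditions could each be responsible, and a comparison of two reefs will not distinguish among them.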